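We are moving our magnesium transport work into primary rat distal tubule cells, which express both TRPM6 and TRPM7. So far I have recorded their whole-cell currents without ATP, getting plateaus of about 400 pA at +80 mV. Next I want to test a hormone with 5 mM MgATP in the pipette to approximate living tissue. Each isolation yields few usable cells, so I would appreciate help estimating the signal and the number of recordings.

Your large plateaus develop as dialysis removes the cell's inhibitory Mg2+ and MgATP. Restoring MgATP restores inhibition, because native TRPM6 only shifts the IC50 from roughly 1.5 to 3.2 mM, unlike the insensitivity reported with overexpression.

Estimate the signal as 400/(1 + (5/3.2)^1.8), or about 120 pA. Those constants come from mouse trophoblast stem cells and may differ in rat kidney, so alternate 0 and 5 mM pipettes at equal free Mg2+, fitting your own curve if the ratio is far from 0.3. Base recording numbers on the 5 mM mean and variance.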